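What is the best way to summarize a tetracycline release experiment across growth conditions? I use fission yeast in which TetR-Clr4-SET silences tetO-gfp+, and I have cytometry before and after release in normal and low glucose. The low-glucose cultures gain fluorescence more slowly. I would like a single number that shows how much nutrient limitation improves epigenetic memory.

Most people divide the final off fraction by the initial one, but that cannot make different starting chromatin equivalent. Low glucose, like git3Δ, weakens this reporter's silencing before tetracycline, despite lowering Epe1 and increasing boundary spreading. Slower division also exaggerates persistence. The evidence is limited, so overlay your own untreated distributions with silenced wild-type and unsilenced controls, using one gate set on GFP-negative cells. If the baselines match, use the ratio and compare by doublings as well as hours. Otherwise, report weaker initial silencing and leave the effect on memory open.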